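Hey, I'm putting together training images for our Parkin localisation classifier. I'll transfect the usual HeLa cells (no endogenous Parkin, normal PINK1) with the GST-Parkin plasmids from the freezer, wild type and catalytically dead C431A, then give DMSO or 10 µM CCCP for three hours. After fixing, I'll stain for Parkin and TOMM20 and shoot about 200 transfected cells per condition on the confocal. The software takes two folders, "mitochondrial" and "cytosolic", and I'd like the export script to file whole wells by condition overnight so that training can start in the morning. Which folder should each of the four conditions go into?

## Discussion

The textbook sorting would put wild type with CCCP in "mitochondrial" and the other three in "cytosolic". Your HeLa cells have PINK1, and three hours at 10 µM is normally ample for recruitment. With DMSO, PINK1 stays low, so both proteins should remain mostly cytosolic, even if the tag loosens Parkin's autoinhibition.

The doubtful condition is C431A with CCCP. Dead Parkin normally recruits poorly because it can't add the ubiquitin that PINK1 phosphorylates to create more docking sites, and your cells have no endogenous Parkin to do that for it. But the mutant can still bind phosphorylated ubiquitin, and PINK1 makes some from the ubiquitin already on mitochondria.

That expectation assumes a monomeric protein, whereas GST forms dimers. Your construct would carry two binding sites per complex, which could hold it on mitochondria at a density of phosphorylated ubiquitin too low to retain ordinary C431A. Overexpression and a three-hour treatment would help that along. So the mutant may be catalytically dead without being a negative for localisation. I think substantial recruitment is a real possibility, though I can't say whether it would be partial or resemble wild type.

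Some variation between cells will add noise to any whole-well label, and you can probably tolerate that. Mislabelling this well could be much worse, since it supplies a third of your cytosolic examples and would teach the classifier to reject real recruitment.

Have the script put wild type with CCCP in "mitochondrial" and both DMSO conditions in "cytosolic". Export C431A with CCCP to a holding location outside both folders. Training can still start in the morning, and you can add those cells once you've labelled them individually against TOMM20.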